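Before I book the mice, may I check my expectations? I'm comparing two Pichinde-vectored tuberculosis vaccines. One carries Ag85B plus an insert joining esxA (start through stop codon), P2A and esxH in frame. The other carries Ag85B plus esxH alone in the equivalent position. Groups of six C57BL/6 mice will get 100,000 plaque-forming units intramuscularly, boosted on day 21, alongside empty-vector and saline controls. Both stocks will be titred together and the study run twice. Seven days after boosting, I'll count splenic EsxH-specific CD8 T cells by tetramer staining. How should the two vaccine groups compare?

The comparison depends on whether both inserts produce EsxH. P2A works during elongation: the ribosome skips a peptide bond and continues translating. It cannot start translation or carry a ribosome past a stop codon. As described, esxA retains its stop, so translation will end before P2A, even though esxH is in frame.

Readthrough or reinitiation could yield a little EsxH, and CD8 T cells can respond to small amounts of antigen. However, readthrough is typically around a percent or less, and reinitiation after a coding region of nearly 100 codons is inefficient. Neither is likely to approach expression from the esxH-only insert. Matched titres would not reveal the defect, because both vectors could grow normally.

The esxH-only vaccine should therefore give a clear EsxH tetramer-positive population, while the esxA-P2A-esxH group should be far lower, probably at or near the empty-vector and saline background. That gap could easily be misread as antigenic competition from EsxA.

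Before booking mice, the junction sequence should be checked. If the stop is present, it should be deleted, the vector rescued again and EsxH expression confirmed in infected cells. With that correction, broadly comparable responses would be a reasonable expectation.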